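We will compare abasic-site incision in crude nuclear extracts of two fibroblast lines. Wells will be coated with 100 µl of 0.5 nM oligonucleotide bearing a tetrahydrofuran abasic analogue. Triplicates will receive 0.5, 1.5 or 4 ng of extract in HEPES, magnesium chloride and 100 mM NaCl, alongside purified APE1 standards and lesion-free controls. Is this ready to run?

Reviewer's comment. Many readers will worry about abasic sites breaking spontaneously, but the chosen analogue is chemically stable. I paused longer over the pairing of raw samples with a refined standard, because a sample's other constituents, if abundant enough, can stifle the reaction and make it read low. Glycosylase assays on such plates show this. Their apparent activity falls as extract rises past about 0.5 µg, probably through proteins coating the substrate, and they need nonspecific DNA to restore proportionality.

The amount of extract settles the matter. The largest load here is 0.004 µg, under a hundredth of that guide figure, and incision assays in this range work without competitor. I see no reason to alter the buffer or add controls. Run the plan as written, and compare the lines using readings within the useful part of the APE1 curve.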